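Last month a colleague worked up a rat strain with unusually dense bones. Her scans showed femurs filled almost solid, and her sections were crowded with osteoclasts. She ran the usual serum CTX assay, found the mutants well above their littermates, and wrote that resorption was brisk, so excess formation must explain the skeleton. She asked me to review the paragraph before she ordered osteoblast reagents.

Her conclusion is premature. In mice, CTX can be two to three times normal while osteoclasts barely resorb, probably because the extra bone carries so many of them. Rats may behave similarly. Dividing by TRAcP 5b is no safe repair, since the same defect may reduce TRAP secretion.

She should test resorption directly. With the marrow filled, she should grow osteoclasts from mutant and littermate spleens on bone slices, then divide each animal's resorbed area by its osteoclast count in parallel wells. A clear deficit means defective resorption, whatever the serum says.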